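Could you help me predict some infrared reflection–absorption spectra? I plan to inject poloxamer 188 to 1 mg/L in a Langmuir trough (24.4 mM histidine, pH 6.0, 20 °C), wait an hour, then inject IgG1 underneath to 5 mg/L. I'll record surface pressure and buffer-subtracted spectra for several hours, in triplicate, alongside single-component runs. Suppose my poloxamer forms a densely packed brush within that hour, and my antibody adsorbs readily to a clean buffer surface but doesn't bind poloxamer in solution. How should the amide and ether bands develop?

Reflection–absorption spectra report material concentrated at the surface. Poloxamer anchors there through its propylene oxide block and extends hydrated ethylene oxide chains into the water. An arriving antibody must compress those chains and clear a patch of interface before it can stick, and a dense brush makes both steps costly.

The C–O–C ether band near 1090 cm⁻¹ should therefore grow during the first hour, level off with the surface pressure, and change little after you inject IgG1. Amide I and II, near 1650 and 1545 cm⁻¹, should stay at or close to baseline over the following hours. Both spectra and pressure should resemble the poloxamer-only run, whereas antibody alone should develop clear amide bands.

Could dissolved antibody give an amide signal anyway? At 5 mg/L, the top micrometre holds about 0.005 mg/m², against roughly 2 mg/m² for an adsorbed layer, so its contribution is negligible. With no binding to poloxamer, nothing should concentrate it beneath the brush either. Expect a persistent poloxamer film that largely excludes the antibody.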